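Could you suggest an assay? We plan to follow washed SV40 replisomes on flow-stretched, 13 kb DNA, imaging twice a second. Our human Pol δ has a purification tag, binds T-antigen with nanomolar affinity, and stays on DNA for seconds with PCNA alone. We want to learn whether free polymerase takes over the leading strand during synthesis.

You'll probably reach for a dead polymerase, which removes an activity but leaves its carrier present. Whatever else the carrier does then enters your measurement. Immobilized blood cells deform a fly embryo's nerve cord more than absent ones do, probably by piling up collagen in the wrong place.

Here the leftover ability is binding. Dead Pol δ may brace T-antigen without ousting the resident, which stays for minutes at a fork. Runs can therefore lengthen, making a sound challenge look like a failure.

Use the mutant, with its exonuclease also disabled, beside active enzyme, both at 30 nM, and a polymerase-free control. Suspect displacement if uninterrupted runs are shorter with dead than active enzyme, and stabilization if both lengthen alike. Add a bulk time course with saturating mutant: normal growth, ending near the unchallenged single-molecule total length, points to replacement after dissociation.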